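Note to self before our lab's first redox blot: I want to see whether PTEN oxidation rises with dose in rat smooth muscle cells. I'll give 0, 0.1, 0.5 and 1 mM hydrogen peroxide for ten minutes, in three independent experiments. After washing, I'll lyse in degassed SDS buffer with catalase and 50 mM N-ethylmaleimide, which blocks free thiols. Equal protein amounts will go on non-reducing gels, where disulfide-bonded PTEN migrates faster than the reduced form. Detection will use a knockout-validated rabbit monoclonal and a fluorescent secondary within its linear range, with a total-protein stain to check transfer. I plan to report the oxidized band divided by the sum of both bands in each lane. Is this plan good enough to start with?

The whole readout depends on the band ratio reflecting PTEN as it was in the cells, so let's suppose it changes during harvest. Leftover peroxide could oxidize PTEN after lysis, and because carryover would rise with dose, it could imitate exactly the result you want. Catalase won't stay active for long in SDS, which makes that worth considering. But you wash first, and 50 mM N-ethylmaleimide will vastly exceed any remaining peroxide. Unfolding also removes the environment that makes the catalytic cysteine unusually reactive. Alkylation should win comfortably.

Could the error run the other way, with the disulfide being reduced before you see it? Cells do restore PTEN once peroxide is removed, but as I understand this system that takes minutes to tens of minutes, which is long compared with an ordinary wash. After lysis, SDS disables the reducing enzymes and the alkylator traps glutathione. I don't see that erasing a dose response.

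Then there is the antibody. Knockout validation establishes specificity, but it doesn't show that both forms are recognized equally. If the disulfide hid the epitope, you would underestimate oxidation. Both forms are denatured, though, and nothing here suggests such masking. Even a constant difference in detection would bend the curve while preserving the order of the doses, and your question is whether oxidation rises.

At 1 mM, some catalytic cysteine might become overoxidized and run with the reduced band. However, PTEN's nearby partner cysteine is known to capture the first oxidation product efficiently, so I would expect the disulfide to dominate over ten minutes. A plateau at the top would still be compatible with a rise across your range.

The rest holds together well. The ratio within each lane cancels loading differences, detection is linear, the untreated sample shows the baseline including handling, and three independent experiments will show whether the trend repeats. I'm fairly confident you will see the faster band gain share as the dose increases. Yes, the plan is good enough, and I would run it as written.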